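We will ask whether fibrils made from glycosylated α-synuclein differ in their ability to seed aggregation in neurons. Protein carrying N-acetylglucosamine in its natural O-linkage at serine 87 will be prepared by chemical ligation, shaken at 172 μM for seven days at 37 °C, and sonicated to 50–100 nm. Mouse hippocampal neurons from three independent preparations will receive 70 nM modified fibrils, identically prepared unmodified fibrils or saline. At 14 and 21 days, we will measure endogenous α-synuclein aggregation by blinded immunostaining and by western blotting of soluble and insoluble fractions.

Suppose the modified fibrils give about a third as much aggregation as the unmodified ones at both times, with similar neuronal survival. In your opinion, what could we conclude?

The neuronal seeding assay was developed with unmodified recombinant fibrils. It relies on comparable doses of short seeds and on a readout that reflects recruitment of the neurons' own protein, so the question is whether glycosylated fibrils meet those conditions.

Dose deserves the first look, because O-GlcNAc can slow assembly, leaving a nominal concentration partly as monomer. To explain the result alone, however, the modified preparation would need roughly two-thirds less fibril. Seven days of shaking at 172 μM strongly favours assembly, and the matched lengths make particle numbers broadly comparable. A shortfall that large is unlikely, and sedimenting an aliquot would confirm that 70 nM represents fibrillar protein.

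The sugar might also be removed by cellular O-GlcNAcase. Removal would not readily reset an assembled fold, though, and any resulting convergence would tend to shrink the difference.

Finally, a different fold might stain poorly. The new aggregates are built from endogenous protein, however, and the insoluble fraction provides a separate measure under denaturing conditions. Agreement between the two makes hidden aggregates improbable, while similar survival argues against loss of affected neurons.

The reasonable conclusion is that fibrils made from serine 87 O-GlcNAcylated α-synuclein seed less effectively in these neurons, producing about a third as much aggregation at this dose. The persistence of the gap at 21 days argues against a brief delay. The experiment does not establish whether the cause is altered templating, uptake or clearance, or whether the sugar acts directly or through the fold it favours.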